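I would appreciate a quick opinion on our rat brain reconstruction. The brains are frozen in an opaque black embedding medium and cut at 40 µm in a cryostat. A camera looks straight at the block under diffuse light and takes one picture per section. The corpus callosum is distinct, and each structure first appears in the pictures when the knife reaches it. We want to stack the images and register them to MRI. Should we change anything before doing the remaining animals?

Keep your present arrangement. Face-on photography causes trouble with paraffin because translucent wax reveals tissue below the cut. In that case one isolates the surface with polarized reflection at Brewster's angle, then moves the light a few degrees off to recover contrast from beneath the knife marks. Your medium is opaque, so it already hides the tissue buried in it, which fits your seeing structures only as they are cut. Tilting the camera would add foreshortening and glare without solving any problem you have.

Fix the focus, exposure, white balance and lamp positions for the whole run. Photograph a grid at the cutting plane for scale, brush away debris and frost, and take every frame with the block at the same stopping point. Correct any shift along the direction of travel, then stack the frames at 40 µm spacing. As ordinary quality control, look through orthogonal views and compare a few boundaries with stained sections. Then register the MRI to the stack in 3D and match individual sections to their photographs in 2D.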